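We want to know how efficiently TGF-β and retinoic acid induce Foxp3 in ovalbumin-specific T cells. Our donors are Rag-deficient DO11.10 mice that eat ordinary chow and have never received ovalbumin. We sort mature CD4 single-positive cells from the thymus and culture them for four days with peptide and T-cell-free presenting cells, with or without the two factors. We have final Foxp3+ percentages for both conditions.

Final Tregs descend from either existing Tregs or newly converted cells. The first source matters in these mice's intestines, where the Foxp3+ percentage can exceed wild type despite a nearly negative spleen. That background is partly diet-dependent and looks thymic by Helios, Neuropilin-1 and demethylation. Laboratories differ on it, so check untreated mice when sampling gut.

These cultures, however, began with thymocytes. Without a selecting agonist, the thymus makes essentially no Tregs, so the first source drops out. Calculate as usual:

Induction due to the factors = Foxp3+ percentage with factors − Foxp3+ percentage without them.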